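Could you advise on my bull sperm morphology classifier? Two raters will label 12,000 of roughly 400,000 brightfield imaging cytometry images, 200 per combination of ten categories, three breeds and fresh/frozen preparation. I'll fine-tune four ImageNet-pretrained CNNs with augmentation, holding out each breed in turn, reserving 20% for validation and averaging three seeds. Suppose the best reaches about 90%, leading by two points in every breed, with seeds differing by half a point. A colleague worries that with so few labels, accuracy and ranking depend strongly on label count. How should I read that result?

Holding out one breed leaves 4,000 test images and, after the validation split, 6,400 training images, or about 640 per category. Too few labels could limit accuracy or favour a network that learns quickly. However, pretrained networks already encode edges and shapes, and several hundred augmented examples per category of centred, single cells usually reach diminishing returns. Doubling the labels might add roughly a point or two, largely shared among networks. Reversing the ranking would require a rival to gain over two points more than the leader, and nothing here suggests that. The lead is also four times the seed variation and recurs in every breed.

A separate consideration is that the labelled set is balanced, whereas normal sperm usually dominate an ejaculate. This leaves the comparison fair, but means that 90% describes average recall across categories and need not equal accuracy across all 400,000 images.

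The result can reasonably be read as it stands: the leading network is the best of the four under this training scheme and agrees with the raters about 90% of the time on an unseen breed. Strong dependence on label count is unlikely. Retraining on half and three-quarters of the existing labels would address the colleague's concern, and will probably show slightly lower accuracy with the same winner.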